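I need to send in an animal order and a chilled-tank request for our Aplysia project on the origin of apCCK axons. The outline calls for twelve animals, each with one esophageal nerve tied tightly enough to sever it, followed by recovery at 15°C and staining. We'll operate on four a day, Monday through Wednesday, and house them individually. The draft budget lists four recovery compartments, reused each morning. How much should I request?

The staining difference we need develops while the animal is alive. After three days, the ganglion side of the tie, separated from cell bodies in the gut, has faded, while the gut side shows no detectable buildup. Hands-on experience says to expect nothing after one day and mixed results after two. Emptying compartments every morning could therefore waste all twelve animals.

Peak occupancy is surgeries per day multiplied by days held, so I need 4 × 3 = 12 compartments. Monday's animals come out on Thursday, Tuesday's on Friday, and Wednesday's on Saturday. That makes 36 animal-days of chilled recovery housing, plus weekend help.

I don't need separate animals as staining references. We'll measure loss by comparing mean intensity on each side of the tie with the same animal's intact nerve at matching settings. I do need several for confirmatory backfills, since a single one may show no double-labeled cells, and I'll allow four.

I'll request sixteen animals, twelve aerated recovery compartments at 15°C, stock space for the other four, and Saturday and Sunday bench cover.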